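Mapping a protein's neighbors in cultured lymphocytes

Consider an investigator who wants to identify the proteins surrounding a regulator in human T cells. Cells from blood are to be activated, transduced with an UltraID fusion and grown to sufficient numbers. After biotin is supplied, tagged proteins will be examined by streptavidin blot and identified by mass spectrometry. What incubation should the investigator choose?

The important detail is that the hosts are expanded primary T cells. A standard pulse of 50 µM biotin for 10 minutes labels the FLYRD18 line, yet produces no clear labeling in these cells. Competition from cellular carboxylases, low ligase abundance and slow biotin entry are all unproven explanations.

Once fusion expression is confirmed, begin with 500 µM for 16 hours at 37°C. Include UltraID-GFP and transduced cultures without added biotin, keeping solvent and activation state alike. When timing matters, separate cultures labeled for 2 to 3 hours give usable data, though bait and control profiles separate only slightly overall.

The recipe is known to work for ZFP36L1 and its controls. For another bait, test 50 and 500 µM at 10 minutes, 2 hours and 16 hours before scaling up. Blot these beside a cell line carrying the same construct and given the standard pulse. This identifies workable conditions without explaining them. Plan around the overnight incubation, and move to a lower dose or shorter time if signal clearly exceeds both solvent-only transduced and untransduced cells with viability unchanged.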